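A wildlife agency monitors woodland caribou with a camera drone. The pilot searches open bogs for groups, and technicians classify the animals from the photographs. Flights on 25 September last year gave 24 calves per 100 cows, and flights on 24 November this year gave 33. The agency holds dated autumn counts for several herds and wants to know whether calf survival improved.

**1. Calves had two more months to die this year. Does that make the improvement more convincing?**

No. The drone photographs only the groups it finds. Mothers may join visible groups later than other cows, so the photographed ratio can climb while calves are dying. That explanation is untested, and the evidence for the climb comes from one region, so the agency should examine its own archive.

**2. How should the flights be compared?**

Fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, separately for growth and decline periods. Confirm that dates have not simply drifted with year. Then calculate observed ratio − b × (survey day − reference day), using a reference day within the sampled range. Repeat at both confidence limits of b, significant or not, and include sampling error.

**3. Suppose the limits of b were 0.05 and 0.20 calves per 100 cows per day. What follows?**

Sixty days would add 3 to 12 calves per 100 cows. Timing could explain the entire gain of nine, so better survival is not established.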